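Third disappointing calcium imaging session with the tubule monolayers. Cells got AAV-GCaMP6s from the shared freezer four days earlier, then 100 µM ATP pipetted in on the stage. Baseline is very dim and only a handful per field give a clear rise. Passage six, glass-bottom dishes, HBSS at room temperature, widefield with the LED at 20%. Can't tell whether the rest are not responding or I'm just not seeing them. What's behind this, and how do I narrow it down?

Low GCaMP expression is the likeliest cause. A shared stock may have lost titre or carry an unsuitable serotype or promoter. Check the label, since synapsin-driven or Cre-dependent constructs are common, and AAV9 and AAV2 tend to label far fewer cultured human renal epithelial cells than AAV6. A dim baseline alone is normal for GCaMP6s.

The quickest test is to finish an ATP run with 5 µM ionomycin in calcium-containing HBSS. If only the same handful brighten, you have an expression or detection problem. Anti-GFP staining separates those, since it recognises GCaMP regardless of calcium. If few cells stain, compare your stock with AAV6 carrying a ubiquitous promoter, at 100,000 vg per cell. If you already have that, or labelling stays sparse, use a fresh aliquot, try threefold and tenfold higher doses, transduce before confluence and wait seven days. If most stain, use 2 × 2 binning, 100 to 300 ms exposures and your highest-aperture objective.

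If ionomycin lights up most cells, look at the stimulus. Use fresh, pH-adjusted ATP and add an equal volume at twice the final concentration, because small drops mix badly. Make sure the HBSS contains calcium, add HEPES, and image at 32 to 37°C. Rest the cells for 15 minutes after washing, as handling releases ATP and desensitises receptors.

I'd also load an untransduced dish with 2 to 4 µM Fluo-4 AM and probenecid for 30 to 45 minutes. Good responses give you a working fallback, while poor ones justify trying an earlier passage.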